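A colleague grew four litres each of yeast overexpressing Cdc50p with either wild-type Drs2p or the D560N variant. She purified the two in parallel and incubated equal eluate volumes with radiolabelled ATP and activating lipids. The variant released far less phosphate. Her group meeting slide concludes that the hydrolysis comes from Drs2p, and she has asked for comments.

The slide first needs to show that the mutant tube contained the complex. D560N can leave both subunits barely expressed, so little is purified, and any ATPase riding along disappears with them. Either protein could therefore explain the difference.

She should blot both eluates for Drs2p and Cdc50p, loading equal culture equivalents beside wild-type dilutions, since no established figure predicts the loss. She should then repeat the assay with E342Q. This dephosphorylation mutant yields wild-type quantities of both subunits, so its lack of activity can be attributed to disabled catalysis.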